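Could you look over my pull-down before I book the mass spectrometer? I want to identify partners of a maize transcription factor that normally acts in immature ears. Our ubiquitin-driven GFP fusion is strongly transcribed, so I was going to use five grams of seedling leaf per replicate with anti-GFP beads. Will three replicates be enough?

Confirm that the bait is there before counting replicates. Leaves can transcribe a factor abundantly yet apparently lose it to the proteasome, while tissues with high native expression retain it.

Blot immature ears and leaves beside nontransgenic equivalents, and use whichever reliably contains the fusion. Ears are the better bet, though not guaranteed.

Follow up a blank by treating the line's living leaf protoplasts with 50 µM MG132 or DMSO for zero, two and four hours. A band unique to MG132 suggests turnover. Inhibitor in your pull-down buffer comes too late.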